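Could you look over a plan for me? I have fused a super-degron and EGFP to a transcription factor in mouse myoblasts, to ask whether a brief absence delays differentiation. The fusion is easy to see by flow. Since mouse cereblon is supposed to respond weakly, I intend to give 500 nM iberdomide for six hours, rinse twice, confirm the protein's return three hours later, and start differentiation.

Start at 10 nM instead. With tagged EGFP in ordinary mouse cells, that depletes almost as quickly and permits about 70% recovery within 3 h, lasting through 24 h. At doses like yours, the 3 h rise reverses by 6 h despite a second wash, so your check could falsely reassure you.

Your fusion may behave differently, so pilot 1, 3, 10 and 30 nM against washed vehicle controls, reading 0, 3, 6 and 24 h after washout. Take the lowest dose giving sufficient depletion and a recovery that holds.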